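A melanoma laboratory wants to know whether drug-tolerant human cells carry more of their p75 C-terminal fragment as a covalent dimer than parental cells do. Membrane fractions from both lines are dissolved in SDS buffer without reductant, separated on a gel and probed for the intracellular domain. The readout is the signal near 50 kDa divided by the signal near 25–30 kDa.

The denominator here is a membrane fragment that can smear when no reductant is present, probably because it becomes trapped in aggregates.

Let D and M be the signals that fully resolved dimer and monomer would give. If fractions a and b reach their proper bands, the measured ratio is (a/b) × (D/M). Losing half the monomer alone therefore doubles the answer. Since b is unknown and may differ between lines, the error need not cancel.

Reductant can restore monomer recovery, but too much converts dimer into monomer. A useful intermediate exists because the transmembrane Cys257 link withstands enough β-mercaptoethanol to disperse the smear.

It follows that both lines should go into sample buffer with 1% β-mercaptoethanol, about 140 mM, rather than the customary 5%. Lyse cold with protease inhibitors and 10 mM iodoacetamide, and equalize heating and buffer exposure. Equimolar DTT is no substitute, as it can reduce the dimer.

The algebra does not fix the dose, which reflects one laboratory's practice. Verify it using spaced 0%, 1% and 5% lanes, and interpret the ratios only as relative comparisons.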